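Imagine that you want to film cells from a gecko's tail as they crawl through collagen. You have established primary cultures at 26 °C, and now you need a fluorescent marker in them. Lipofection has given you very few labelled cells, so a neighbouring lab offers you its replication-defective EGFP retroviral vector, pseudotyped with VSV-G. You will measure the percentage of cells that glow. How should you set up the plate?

Most of you would add the vector and keep the cells where they are comfortable. But you have two temperatures to choose, one for growth and one for infection. This vector derives from a mammalian virus, and at 26 °C it is likely to work poorly. We suspect enzymes such as integrase, although that explanation is untested. Fortunately, the warmth is needed only overnight.

So grow your cells as usual to about 40% confluence in six-well plates. At biosafety level 2, give each well 2 mL of a half-and-half mixture of filtered supernatant and complete medium, containing 4–8 µg/mL polybrene. Those are ordinary starting amounts.

Now comes the step to underline. Put the plate at 37 °C, in humidified 5% CO₂, for 12–20 hours. Sixteen is convenient. Then exchange the inoculum for 2 mL of fresh medium and go back to 26 °C, because surviving one warm night does not mean the cells can live there. Count at about three days, and again between days five and seven, since they divide slowly.

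Will gecko cells put up with this? Sea turtle fibroblasts do, and with those you might hope to label roughly a third, but the evidence is narrow. Before committing your cultures, infect replicate wells at 26, 30 and 37 °C with the same batch, dose and exposure time. At each temperature, keep vector-free wells with and without polybrene, so that you can tell heat injury from reagent toxicity. You want the condition that leaves the most living, fluorescent cells that go on dividing. If the heat hurts them, shorten the exposure or settle for 30 °C. If few glow, examine the temperature before you reach for more vector.

Finally, before you film anything, confirm that the labelled cells still match their parents in shape and karyotype.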